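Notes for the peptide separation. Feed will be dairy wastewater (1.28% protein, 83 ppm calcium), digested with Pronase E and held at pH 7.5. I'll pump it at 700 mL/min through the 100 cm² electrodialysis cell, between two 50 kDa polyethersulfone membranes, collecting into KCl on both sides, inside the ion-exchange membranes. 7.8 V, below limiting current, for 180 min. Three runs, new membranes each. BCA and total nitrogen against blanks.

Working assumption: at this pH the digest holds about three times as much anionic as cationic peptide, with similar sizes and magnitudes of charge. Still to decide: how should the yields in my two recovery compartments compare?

The compartment on the anode side should collect more peptide, roughly three times as much as the one on the cathode side.

At pH 7.5, anionic peptides move towards the anode and cationic peptides towards the cathode. Flux depends on concentration, electrophoretic mobility and field strength. Similar sizes and charge magnitudes give similar mobilities, and both populations cross the same type and area of membrane for the same 180 minutes. The yields should therefore roughly follow the 3:1 ratio in the feed. Pronase fragments are mostly far below the 50 kDa cut-off, so sieving will hardly distinguish them, and the ion-exchange membranes will largely retain them in the KCl.

Could fouling distort the comparison? It would have to obstruct one membrane much more than the other to erase a threefold difference. There is little pressure-driven flow to pack a cake against the membranes, the feed is swept across them, and the peptides are small relative to the pores. Calcium is only about 2 mM, and running below limiting current avoids the water splitting and local pH extremes that promote scaling or damage. New membranes prevent accumulation between runs. Some adsorption may trim both yields, but it should not change their ranking.

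I'll calculate each yield as blank-corrected concentration multiplied by final compartment volume, compare BCA with total nitrogen, and plan for roughly three quarters of the recovered peptide to be in the anionic fraction.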